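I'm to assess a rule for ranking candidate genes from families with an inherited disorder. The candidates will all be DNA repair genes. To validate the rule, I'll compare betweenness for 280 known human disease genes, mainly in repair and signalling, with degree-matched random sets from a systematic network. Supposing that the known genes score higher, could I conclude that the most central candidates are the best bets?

My validation groups differ in a background trait that my candidates share. If that trait raises the score, it will separate the validation groups and then be useless for ranking. I'm reminded of dopamine transporter scans, where scaling to a template makes binding read high in small heads, so that a difference in anatomy looks like one in health.

Here function could be lifting betweenness. I might only have shown that repair and signalling genes are central, and then pass over the causal candidate for a better-connected one. Betweenness can stay elevated after allowing for function, so I can't dismiss the rule either.

I couldn't draw the conclusion yet. Disease genes concentrate in functions with their own positions, and systematic screening and degree matching leave that confounder in place. I'll build 1,000 non-disease sets of the same functional composition, using several dozen broad terms. Genes have multiple annotations, so I'll swap members one by one, keeping only reductions in the summed squared count differences. I'll repeat this with finer terms and for the repair genes alone, and use the rule only if the advantage survives.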